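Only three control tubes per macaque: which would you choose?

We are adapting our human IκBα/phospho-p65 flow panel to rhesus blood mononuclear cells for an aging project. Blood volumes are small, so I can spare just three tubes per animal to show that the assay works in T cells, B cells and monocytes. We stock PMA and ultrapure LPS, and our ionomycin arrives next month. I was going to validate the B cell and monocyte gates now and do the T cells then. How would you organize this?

IκBα loss and p65 phosphorylation are early signaling events that protein kinase C can drive without a calcium ionophore. In human PBMCs, PMA alone therefore shifts essentially the entire T cell population, along with the B cells. The familiar need for ionomycin comes from outputs such as cytokine production, so test your T cells now.

1. Assign your three tubes to vehicle, 50 nM PMA and 100 ng/mL ultrapure LPS. Initially, run human cells alongside, with both species rested overnight.
2. Give every tube 30 minutes in a water bath at 37°C.
3. End stimulation with ten volumes of fixative, keeping the cells at 37°C for another 10 minutes.
4. Wash and give them 30 minutes on ice in methanol-based permeabilization buffer. Wash this out, block, and stain for IκBα, phospho-p65 and lineage markers.
5. Use CD3 for T cells and CD20 for B cells, treating the remaining HLA-DR-positive cells as approximate monocytes. Confirm that each clone recognizes rhesus cells after methanol.
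6. Within each animal and lineage, compare stimulated cells with vehicle. Look for the IκBα peak moving down as the phospho-p65 peak moves up. Note how far each moves in your pilot, because overlapping histograms do not necessarily mean that some cells failed to respond.

Your working prediction is that PMA moves all the lymphocytes but gives no robust monocyte shift, while LPS moves the monocytes and leaves lymphocytes unchanged. You need both stimuli to cover all three gates.

Should many T cells remain at baseline in both species, examine the PMA, bath temperature and fixation before attributing it to the missing ionomycin. If only the rhesus cells fail, check antibody cross-reactivity and then vary dose and time.

The human pattern rests on a few healthy donors under one set of conditions. Your side-by-side pilot is what will establish whether it carries over to macaques.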